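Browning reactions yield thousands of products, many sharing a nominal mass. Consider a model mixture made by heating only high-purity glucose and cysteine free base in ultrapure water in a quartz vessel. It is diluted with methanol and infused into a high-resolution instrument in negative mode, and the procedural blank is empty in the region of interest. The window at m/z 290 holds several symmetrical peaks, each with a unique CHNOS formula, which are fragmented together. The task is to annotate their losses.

Restricting losses to subformulas of the precursor is risky when a sample may contain elements that the assignment omitted. In natural organic matter, for example, ions bearing P, Cl or F can lie unresolved beneath an apparent CHOS peak, and measured mass differences should first be compared with losses containing those elements. This mixture, however, was made entirely from C, H, N, O and S, and the blank contributes nothing. The search already covers every available element, so ordinary subformula annotation is appropriate.

Recalibrate on the losses of CO₂ (43.9898 Da) and H₂O (18.0106 Da). Assign CHNOS formulas to the products, and subtract each product mass from each singly charged precursor mass. Accept a loss when its atoms fit within the precursor formula and its mass agrees within a tolerance set from standards, for which ±0.2 mDa is a reasonable start.

Report the accepted losses for each precursor. A peak may still comprise several isomers, and a product that fits several co-isolated precursors should be listed as having uncertain parentage.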